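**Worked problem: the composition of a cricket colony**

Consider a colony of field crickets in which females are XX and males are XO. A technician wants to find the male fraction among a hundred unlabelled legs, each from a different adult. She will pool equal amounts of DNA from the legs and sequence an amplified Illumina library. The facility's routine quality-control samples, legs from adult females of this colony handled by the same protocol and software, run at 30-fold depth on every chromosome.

The ordinary calculation rests on chromosome counting. Each female contributes two X copies for every two copies of an autosome, and each male contributes one. A pool with male fraction m therefore has an expected X:autosome depth ratio of R = 1 − m/2, which rearranges to m = 2(1 − R).

This reasoning fails when females themselves fall below 1. Infective larvae of *Strongyloides ratti* are all XX, yet they average near 0.7 in PCR-amplified Illumina libraries and so appear to be about 60% male. GC bias is the likeliest explanation. The size of that shortfall is known from only one dataset, and findings are not uniform across laboratories, so female depth should be checked under the protocol actually in use.

Here the quality-control samples already settle the matter. They are known females of the right stage and tissue, processed in the same way, and their X is covered as deeply as their autosomes. The technician can follow the normal procedure.

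1. Extract each leg separately, measure the DNA and combine equal masses, so that large animals count no more than small ones.
2. Prepare and sequence replicate libraries by the facility's protocol.
3. Map the reads and apply the same filters used for the quality-control samples.
4. Divide mean X depth by mean autosomal depth to obtain R for each library.
5. Calculate 2(1 − R). A ratio of 0.80, for example, would correspond to 40% males.
6. Report the average with the spread between libraries, remembering that an error of 0.01 in R shifts the answer by two percentage points.

Since females give a ratio of 1 in this workflow, she should attribute the pool's reduced X depth to males and use the formula unchanged.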